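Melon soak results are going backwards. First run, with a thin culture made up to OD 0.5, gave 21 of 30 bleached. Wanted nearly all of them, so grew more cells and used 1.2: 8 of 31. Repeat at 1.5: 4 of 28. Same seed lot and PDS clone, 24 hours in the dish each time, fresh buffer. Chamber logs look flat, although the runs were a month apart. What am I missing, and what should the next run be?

Your likeliest problem is the extra bacteria, so go back down to about OD 0.4. In a 24 hour soak, the share of plants silenced peaks at a modest density and then drops steeply, which fits your fall from 70% to 26% to 14%. The cause is uncertain, but a thick suspension may starve seeds of oxygen or trigger defence responses. Brown radicles or poorer emergence in the later runs would support that.

Culture age comes next. If you got more cells by growing longer, you also swapped an actively growing culture for a stationary one, which may transfer DNA less well. Because the runs were a month apart, an ageing plate or acetosyringone stock could also produce a steady decline.

For the next run, streak from the glycerol stock, make fresh acetosyringone and harvest at OD 0.6 to 0.8. Your melon's best density may differ a little, so split that culture into 0.2, 0.4, 0.6 and 1.2, with 30 seeds each on the same day. Add an overgrown culture diluted to 0.4 and a buffer control. Keep the 24 hours, with liquid only half covering the seeds, and record emergence and bleaching separately.

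If the low densities win, use the best one. If only the overgrown culture fails at 0.4, harvest earlier. If everything works, old stocks were probably responsible, and if nothing does, recheck the clone and seed vigour.

If the best density still leaves you near 70%, try peeled seeds at a uniform sprouting stage and a brief vacuum. Sowing half as many again will cover the remaining gap.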